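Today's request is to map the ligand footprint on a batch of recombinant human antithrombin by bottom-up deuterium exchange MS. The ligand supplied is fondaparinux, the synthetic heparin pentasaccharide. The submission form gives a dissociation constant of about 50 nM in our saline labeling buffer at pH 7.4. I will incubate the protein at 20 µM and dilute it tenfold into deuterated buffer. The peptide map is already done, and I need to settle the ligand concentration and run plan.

Heparin makes me pause over the ratio. Long, unfractionated chains can bind several proteins apiece and may aggregate them, spreading protection and spoiling coverage. With those, I would start near five proteins per chain and check by titration, since the evidence for that ratio is slight and mixed. But fondaparinux is only five sugars long and binds a single antithrombin. It has no length along which to collect proteins, so ordinary ligand excess is right. Limiting it would just weaken my signal.

1. I'll calculate the dose after dilution, when protein is 2 µM. For bound fraction f, total ligand equals f × protein + Kd × f / (1 − f). For 99% occupancy, that is 1.98 + 4.95, or about 7 µM. I'll round up to 10 µM.
2. I'll equilibrate 20 µM protein with 100 µM fondaparinux for 30 minutes, alongside a matched sample without ligand.
3. I'll dilute both tenfold into deuterated buffer and label for 10 seconds, 1 minute, 10 minutes and 1 hour. Each point gets three replicates at the same pH and temperature.
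4. I'll quench to pH 2.5 near 0 °C, then digest and separate under the conditions used for the peptide map. I'll randomize the order and include undeuterated references and carryover blanks.
5. I'll check coverage and isotope envelopes in the first deuterated pair, as I would for any ligand, before running the rest.
6. I'll subtract free uptake from bound uptake for each peptide and time, accepting differences that exceed replicate uncertainty and agree across overlapping peptides.
7. I'll place those differences on the structure and compare them with surface charge. Antithrombin changes conformation on binding, so distant changes may be allosteric. Any new contact claim will need mutagenesis.

I can go ahead with the fivefold ligand excess.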